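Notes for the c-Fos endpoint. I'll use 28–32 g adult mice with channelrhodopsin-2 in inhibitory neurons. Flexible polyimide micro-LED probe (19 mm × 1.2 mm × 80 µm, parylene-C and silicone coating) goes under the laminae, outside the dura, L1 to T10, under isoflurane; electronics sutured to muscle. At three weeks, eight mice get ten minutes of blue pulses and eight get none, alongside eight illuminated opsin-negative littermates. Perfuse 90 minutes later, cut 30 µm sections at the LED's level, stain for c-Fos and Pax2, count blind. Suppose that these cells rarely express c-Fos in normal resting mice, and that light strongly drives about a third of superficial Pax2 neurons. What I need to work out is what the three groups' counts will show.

Pax2 marks inhibitory dorsal horn neurons, and c-Fos protein is near its peak 90 minutes after strong firing, so the driven cells should be double-labelled at perfusion. The readout is the percentage of superficial Pax2 cells with c-Fos, one value per mouse.

Could the probe itself press on or inflame the cord enough to raise the baseline? The cord is roughly 1.5 mm deep here, so 80 µm is about 5% of that, and the film is flexible, coated and outside the dura, with the electronics anchored to muscle. Meaningful compression is unlikely. The c-Fos induced by surgery subsides over hours to days, well before three weeks. All three groups also carry the implant, so it could not create a difference between them, and to mask one it would have to silence these cells or keep a large share of them chronically active. A little fibrous tissue over the dura won't do either.

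The unlit mice should therefore look much like resting mice. So should the illuminated littermates, which get the same light and any slight warming but have no channel to respond with.

Expected counts are c-Fos in roughly 30–35% of superficial Pax2 neurons in the illuminated channelrhodopsin mice, and in a few percent at most in each control group, with the two controls about equal. Eight mice per group should show that difference clearly.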